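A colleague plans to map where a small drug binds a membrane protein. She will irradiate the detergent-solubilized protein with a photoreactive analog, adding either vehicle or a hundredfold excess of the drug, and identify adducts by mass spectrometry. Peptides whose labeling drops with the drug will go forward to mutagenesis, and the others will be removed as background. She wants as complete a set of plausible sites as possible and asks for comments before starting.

The experiment is sound, but removing those peptides could lose a useful lead. AziPm labels S6 of detergent-solubilized HCN1 beside a probable propofol site, and excess propofol does not clearly diminish that labeling. The adduct might still be mere probe sticking, and how often such sites prove real is unsettled.

She should give protected sites priority and list the other reproducible adducts as unresolved. She should then compare each with independent structures and functional data, and mutate those with evidence for a pocket within a helical turn or two.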